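A crystallographer would naturally assume that sharp diffraction means trustworthy results. Yet screens for small molecules that bind a protein work by flagging whatever differs from the average crystal. If the protein has floppy loops that settle differently each time, even excellent crystals produce a flood of false binding events.

Neuroscientists can be misled by daily pictures of a young mouse's brain. The glowing spots that mark nerve terminals sometimes wander, and a spot that has moved is scored as one lost and another gained. The physical causes differ, but both methods book ordinary variation as an event.

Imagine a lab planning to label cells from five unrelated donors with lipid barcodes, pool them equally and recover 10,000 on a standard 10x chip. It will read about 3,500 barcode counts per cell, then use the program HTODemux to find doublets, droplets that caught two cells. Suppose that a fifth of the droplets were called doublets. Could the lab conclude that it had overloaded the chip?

This analysis also treats any departure as an event, so small errors across many normal cases can dominate the tally. A lone cell corresponds to the unbound protein or the surviving terminal, and a falsely detected second barcode to the shifted loop or spot. The lab could discard good cells and then needlessly load fewer next time.

What the analogies cannot reveal is that more data can make this worse. Past an optimal depth, HTODemux and another caller, GMM-Demux, can increasingly mistake single cells for pairs, probably because traces of other barcodes begin to register. The evidence is limited, and no universal optimum is known.

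Overloading therefore doesn't follow. This recovery predicts about 8% doublets, with 6.4% of droplets visibly mixing donors. Before changing the loading or buying reads, the lab should rerun its data through CellBouncer's demux_tags or deMULTIplex2, the better choices above roughly 100 counts per cell. It should ask whether the disputed droplets contain just one donor's genetic variants. Finally, it should check that the new doublet rate hasn't dropped well below 6.4%, and that few cells are left unassigned.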